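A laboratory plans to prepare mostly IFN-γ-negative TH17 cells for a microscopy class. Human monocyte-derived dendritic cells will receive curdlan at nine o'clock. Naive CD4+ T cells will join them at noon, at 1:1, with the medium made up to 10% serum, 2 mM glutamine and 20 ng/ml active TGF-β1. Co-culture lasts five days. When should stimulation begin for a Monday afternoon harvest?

Working backwards requires knowing whether three hours is enough preparation. A cell that is recruited as an instructor too soon may not yet supply everything its partner needs. Dendritic cells take many hours to activate TGF-β after sensing curdlan, which is probably why 3 h of priming ordinarily yields mostly IFN-γ co-producers and 48 h yields few.

That explanation requires a period in which T cells respond without active TGF-β. This recipe has none, since the medium supplies it from the moment of mixing. The timetable therefore needs no extra days. Add curdlan at nine on Wednesday, add T cells at noon, and harvest after noon on Monday.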